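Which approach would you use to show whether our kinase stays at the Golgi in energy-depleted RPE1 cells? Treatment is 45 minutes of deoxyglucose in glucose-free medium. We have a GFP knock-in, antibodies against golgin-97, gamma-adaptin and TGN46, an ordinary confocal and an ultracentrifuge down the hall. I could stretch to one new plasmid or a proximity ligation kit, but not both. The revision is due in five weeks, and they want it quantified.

I'd use quantitative confocal imaging of the knock-in and spend the purchase on a red Golgi enzyme marker, such as mCherry-tagged sialyltransferase, to follow the same cells live through treatment and glucose recovery.

Start now with fixed cells, using TGN46 as the mask. It's transmembrane, whereas golgin-97 and gamma-adaptin can leave membranes on energy depletion, making gamma-adaptin a useful positive control. Fix directly in 4% formaldehyde, without a glucose-containing rinse.

Measure background-subtracted Golgi to cytoplasm GFP intensity at fixed settings, in 30 to 50 cells per condition across three experiments, and run statistics on the experiment means. Boost with anti-GFP if it's dim.

Add a 100,000 g fractionation only if the reviewers want biochemistry, since peripheral proteins can detach during lysis. Proximity ligation would be less direct.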